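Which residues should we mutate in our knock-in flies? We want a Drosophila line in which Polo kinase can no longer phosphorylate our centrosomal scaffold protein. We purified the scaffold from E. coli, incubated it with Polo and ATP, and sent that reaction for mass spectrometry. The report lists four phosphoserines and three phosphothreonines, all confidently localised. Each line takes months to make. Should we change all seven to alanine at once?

Before designing flies, map untreated and Polo-treated scaffold from the same preparation side by side. Even proteins lacking kinase domains can leave E. coli phosphorylated on serine, threonine and tyrosine, so some of your seven sites may predate the reaction. How often this happens is unclear, but the untreated sample checks your case. Phosphatase pretreatment cannot replace that baseline, because phosphate may survive it. Shortlist only sites that appear or increase with Polo, then confirm that mutating them reduces incorporation from gamma-labelled radioactive ATP. Regions without peptide coverage could hold others.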